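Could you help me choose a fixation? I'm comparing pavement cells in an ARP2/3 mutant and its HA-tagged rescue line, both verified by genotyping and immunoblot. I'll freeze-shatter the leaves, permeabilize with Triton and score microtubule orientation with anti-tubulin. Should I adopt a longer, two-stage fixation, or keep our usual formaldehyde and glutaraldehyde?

Your cells will meet detergent before they are imaged, and that can remove any protein the fixative hasn't secured. Tagged ARP2/3 is one such protein. Although it resists 1% Triton in microsomes, it can wash out of aldehyde-fixed leaves and seem absent, which is why people staining it crosslink with MBS before and during fixation.

For that loss to mislead you, however, your measurement would have to depend on the complex remaining. You are scoring microtubules, which aldehydes preserve, and you have identified the lines independently. Some ARP2/3 may well leave, but its departure cannot reorient microtubules that are already fixed. Keep your usual fixative, process both genotypes together, and shatter, permeabilize and stain as planned.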